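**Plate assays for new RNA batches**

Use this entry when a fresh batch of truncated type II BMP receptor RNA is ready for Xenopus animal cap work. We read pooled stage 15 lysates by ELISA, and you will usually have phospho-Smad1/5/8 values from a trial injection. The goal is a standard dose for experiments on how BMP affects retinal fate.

1. **Order a phospho-Smad2 assay as well.** The receptor can inhibit Activin/Nodal signaling even when BMP inhibition is partial. Losing both promotes retina, so a BMP plate alone can mislead.

2. **Inject 0, 30, 60, 125, 250 and 500 pg per cell at the two-cell stage.** Any selective window probably lies low.

3. **Use phosphatase inhibitors and include caps treated with 100 µM SB431542.** Basal phospho-Smad2 is weak, and an unchanged reading means little unless the assay can detect suppression.

4. **Subtract blanks, normalize to protein and divide by clutch-matched controls.** This gives each pathway's remaining activity, provided total Smads are stable.

5. **Let Smad2 cap the dose.** This matters most. Accept the deepest BMP inhibition with phospho-Smad2 inside the control range. If nothing passes, replace the reagent or record dual inhibition.

6. **Repeat in three clutches.** Supporting data are sparse, and other groups' findings are inconsistent.

7. **Outside frog caps, test retina formation with and without Activin/Nodal inhibition.** Extended blockade of both pathways can lower eye-field expression in adherent human embryonic stem cells.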